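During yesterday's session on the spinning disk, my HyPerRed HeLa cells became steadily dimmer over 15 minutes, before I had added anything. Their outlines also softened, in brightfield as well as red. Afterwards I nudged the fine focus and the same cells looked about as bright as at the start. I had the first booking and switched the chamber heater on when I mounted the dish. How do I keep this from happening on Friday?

This was almost certainly focus drift as the microscope warmed up. Brightfield softened too, and refocusing restored the signal, which wouldn't happen with bleaching. A spinning disk takes thin optical sections, so even a small shift makes cells look dimmer.

For Friday:

1. Turn on the chamber and any objective heater at least an hour ahead, or two to three hours for a full enclosure. If you're first again, ask the facility to leave them on overnight.
2. Keep the objective and immersion oil in the warm enclosure, and use medium at 37°C.
3. Clamp the dish securely and let it settle for 10 to 15 minutes with the doors closed.
4. Engage the hardware focus lock, if fitted. Otherwise, use brightfield autofocus or take five to seven slices about 1 µm apart.
5. Record a ten-minute baseline, and start treatment once outlines stay sharp and intensity is flat within a few percent.

If it still drifts after a full warm-up, look for a rocking dish, tubing pulling on it, or an air vent blowing at the stage. Add reagents gently without touching the dish, since that can also shift focus.

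Leave yesterday's trace out of your analysis, but there's no reason to change your cells or sensor.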